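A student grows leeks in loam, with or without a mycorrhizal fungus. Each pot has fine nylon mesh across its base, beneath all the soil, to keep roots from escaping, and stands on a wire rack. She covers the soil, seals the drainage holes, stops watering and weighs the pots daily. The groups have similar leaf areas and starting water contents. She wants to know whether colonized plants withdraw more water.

**1. When can mesh exaggerate a fungal benefit?**

It can do so when water must cross it to reach roots. Drying loam may lose contact with the mesh, stranding water in controls, while hyphae apparently restore ordinary flow.

**2. Could that happen here?**

No. Her mesh lies beneath all the soil, so it separates none of the water from the roots. These pots already contain undivided soil.

**3. How should she analyze the weights?**

She should calculate each pot's loss over the same period, subtract the control mean from the colonized mean, and report a confidence interval, treating pots as replicates.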